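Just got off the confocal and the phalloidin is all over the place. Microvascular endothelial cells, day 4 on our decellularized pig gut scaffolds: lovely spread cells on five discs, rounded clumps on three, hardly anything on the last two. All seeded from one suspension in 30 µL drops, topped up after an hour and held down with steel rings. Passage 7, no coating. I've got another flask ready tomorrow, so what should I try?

I'd first check which face of the scaffold you're seeding. Gut matrix has different luminal and outer surfaces, and discs flip easily during washing. On submucosa, cells tend to spread over the dense face and can lodge in clumps or sink out of view on the fibrous one. With one suspension and five good discs, passage 7 is unlikely to be the problem.

My next suspect, especially for the two empty discs, is the drop running off or the cells being dislodged when you top up. Third, if this is jejunal submucosa, is where you punched. It has smooth and wrinkled regions side by side, and wrinkled tissue can support HUVECs poorly, though your microvascular cells may differ. Fourth is patchy residual detergent, which would leave rounded, dying cells.

Before tomorrow, put today's discs back on the confocal and take z-stacks from both sides, using reflectance to see the collagen. If good and bad discs have different textures on the seeded face, that points to orientation or region, so compare them with an uncut sheet. Check the old wells too if you have them, since cells on the plastic suggest runoff.

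Tomorrow, seed four discs on each face, two per region if you see both, with an asymmetric notch to keep track. If orientation is already lost, sort them under a dissecting scope with low-angle light, or punch from one sheet and flip half. Give them extra washes and soak them overnight in serum-containing medium, which helps both detergent removal and attachment. Drain them, fit the rings first, and seed your usual cell number inside. Allow about two hours in a well-humidified incubator, then top up slowly down the wall. Include two wells of cells on plastic, one in fresh medium and one in the soak medium, plus a spare disc per face for calcein staining the next morning.

If one face or region wins, use it from now on. If the soak medium harms cells, extend your washes. If both faces stay patchy without toxicity, coat the next set with fibronectin at 10 to 20 µg/mL for an hour at 37 °C.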